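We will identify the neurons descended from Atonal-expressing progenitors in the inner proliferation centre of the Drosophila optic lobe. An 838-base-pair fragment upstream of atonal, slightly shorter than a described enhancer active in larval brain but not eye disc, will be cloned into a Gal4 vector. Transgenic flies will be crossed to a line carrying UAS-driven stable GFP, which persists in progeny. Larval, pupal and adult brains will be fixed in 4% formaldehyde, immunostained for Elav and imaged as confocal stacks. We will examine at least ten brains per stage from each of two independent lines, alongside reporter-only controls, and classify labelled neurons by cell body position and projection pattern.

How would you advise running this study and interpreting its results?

I picture a progenitor switching on Atonal and, through this fragment, Gal4. GFP appears a few hours later, as the cell moves towards its final divisions. Those few divisions dilute the label only modestly, so its young neurons should be bright when they express Elav and extend neurites. Prompt dissection and fixation should preserve that state.

Could the shortened fragment make a different cell respond? It would have to lose an important activating or repressing site. That is possible, but a slight trim of an enhancer with the desired specificity will probably retain its pattern. Two independent insertions address position effects, and Atonal staining in larvae would check the fragment directly.

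I then follow the neuron through roughly four days of metamorphosis. Its inherited GFP gradually fades and spreads into growing processes. A dim adult cell could therefore still belong to the lineage, while a very bright one may have continuing driver activity. The pupal series lets me follow the same population across that interval.

I would proceed as planned, including Atonal costaining, closely staged pupae and anti-GFP staining for older brains. I expect labelled progenitors to give rise to Elav-positive T4 and T5 neurons, with cell bodies beside the lobula plate, dendrites in the proximal medulla or lobula respectively, and axons in the four lobula plate layers. Agreement between lines and continuity across stages would support that assignment. If adult labelling is faint or new populations appear, I would use permanent flip-out labelling restricted to larval life.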